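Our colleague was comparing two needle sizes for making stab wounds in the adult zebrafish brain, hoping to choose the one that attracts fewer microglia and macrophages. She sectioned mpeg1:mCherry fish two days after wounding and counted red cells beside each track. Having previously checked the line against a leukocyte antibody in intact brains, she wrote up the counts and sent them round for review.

Counting reporter cells after validation in intact tissue is routine, but that validation may fail after wounding. In acutely lesioned retina, this line misses many apparent macrophages despite near-complete coverage in controls. That finding does not establish what happens in brain, so check before choosing a needle.

Stain both groups for L-plastin, count all positive cells with intact nuclei irrespective of red signal, and note the fraction lacking mCherry. Use adjacent Mpx and H&E sections to establish that neutrophils are uncommon and macrophage morphology prevails. If not, deduct neutrophils or compare total leukocytes.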